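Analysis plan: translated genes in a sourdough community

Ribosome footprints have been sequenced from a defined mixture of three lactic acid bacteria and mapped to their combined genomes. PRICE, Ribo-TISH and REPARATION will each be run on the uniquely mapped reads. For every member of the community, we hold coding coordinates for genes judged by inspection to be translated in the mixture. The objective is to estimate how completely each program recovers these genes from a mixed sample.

The primary endpoint will be sensitivity at 70% reciprocal overlap. A gene qualifies when it and a single prediction on its strand each span at least 70% of the other. For each species and program, we will run `bedtools intersect -u -s -f 0.7 -r -a reference.bed -b orfs.bed` and divide the number of output lines by the number of reference genes.

Neither simple overlap nor a common stop codon will suffice. Callers developed on eukaryotes often return short ORFs nested in bacterial genes, and mixing the species does nothing to remove that tendency. Since nested in-frame ORFs inherit the gene's stop, both criteria would reward incomplete calls.

We will also report sensitivity at 1% and 90%. Agreement across thresholds will be taken to indicate roughly correct lengths. Where values decline sharply, genes passing only at 1% will be inspected for internal fragments or overlapping neighbors.

The 70% cutoff is a convention that allows moderate disagreement over starts, and it has not been shown to be optimal. We will make no claims about exact initiation sites.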